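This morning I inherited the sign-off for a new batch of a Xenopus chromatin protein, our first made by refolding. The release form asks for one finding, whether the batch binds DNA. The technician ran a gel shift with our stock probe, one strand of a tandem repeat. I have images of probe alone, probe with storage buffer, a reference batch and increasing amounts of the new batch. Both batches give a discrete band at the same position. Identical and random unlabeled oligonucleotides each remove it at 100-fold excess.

Most people would start by comparing the new batch's lanes with the controls and, if those look right, sign the form. I think that is the correct course here.

The random competitor lane would stop me if I had to say something about sequence preference. At such an excess, DNA that binds ten times more weakly can still take away about nine tenths of a shift, and the stock probe might be the less favored strand. Before calling a protein nonspecific, I would need direct affinities for both strands, the duplex and matched scrambles.

But the form asks only whether this batch binds DNA. The answer is the same whether the protein favors this strand, favors its complement or has no favorite. I am making no claim about selectivity, so there is none to underestimate, and those extra measurements could not change my decision.

I'll do the normal review.

1. I'll inspect the probe-only and storage-buffer lanes to make sure neither has a band at the shifted position.
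2. I'll confirm that the complex has entered the gel, since material stuck in the wells could be aggregate from refolding. A discrete band running alongside the reference is what I want to see.
3. I'll subtract background and calculate the bound fraction in each lane as shifted signal divided by the sum of shifted and free signal. It should rise as more protein is added.
4. I'll note that unlabeled DNA competes, as expected if the protein is binding the DNA itself and not just the label.
5. I'll file the images with the batch number, probe identity, concentrations and buffer conditions.

Provided those checks hold, I'll write, "The refolded batch binds DNA in a gel shift assay," and release it today. I don't need to order any new oligonucleotides or book instrument time.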